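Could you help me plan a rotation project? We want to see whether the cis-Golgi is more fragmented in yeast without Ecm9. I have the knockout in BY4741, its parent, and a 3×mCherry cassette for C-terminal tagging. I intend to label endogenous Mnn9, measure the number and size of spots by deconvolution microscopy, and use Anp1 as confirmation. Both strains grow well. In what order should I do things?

Start by finding a usable marker, because both of your choices are hard to tag this way in that knockout. The evidence is only failed strain construction, with less to go on for Mnn9, and nobody knows why it happens.

First, run four transformations together: MNN9 and SEC7, each in parent and knockout. Sec7 tolerates your tag in the mutant, although as a late Golgi protein it serves only as a control. If it fails too, work on the transformation. If Mnn9 alone fails, and only in the knockout, move to another marker or tag. A smaller tag may or may not help. You would need tetrad dissection before describing the combination as lethal.

Second, line up an alternative. Yol107w takes C-terminal 3×EGFP in this mutant and is used to purify Golgi, but it is not an established cis imaging marker. Check whether it, or any other replacement, colocalizes with Anp1 in the parent, where Anp1 tags readily.

Third, measure total and punctate fluorescence in both strains with the same settings. Colocalization in the parent tells you only where the protein normally lives. If the knockout's signal is weaker or more spread out, your spot measurements will be unreliable, and you should try another marker.

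Fourth, change your confirmation. Most Golgi glycosyltransferases, including untagged Mnn9 and Anp1, are reduced in Golgi membranes purified from this mutant. That comes from a single purification approach, but it means your two markers could fade together and give the same misleading picture. Use a second cis marker that is not a glycosyltransferase. Its agreement would support fragmentation without proving it, since other proteins may also rely on Golgi recycling.

Begin with the four transformations, and hold off on the main imaging until you have a marker checked in both strains.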